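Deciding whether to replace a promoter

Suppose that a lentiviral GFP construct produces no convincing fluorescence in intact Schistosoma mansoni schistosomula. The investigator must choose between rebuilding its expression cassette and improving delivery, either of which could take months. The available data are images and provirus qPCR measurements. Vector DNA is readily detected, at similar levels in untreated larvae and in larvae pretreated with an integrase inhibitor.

The choice depends on whether the vector integrated, and the inhibitor comparison leaves that open. In these larvae, roughly equal signals are the working expectation even after integration. The same applies to AZT and to nevirapine, which requires no metabolic activation. Reading equality as failed delivery could therefore waste months. This expectation rests on few compounds, and sensitivity should be tested afresh in other stages or species.

Begin by repeating the exposure with DNase-treated vector, half of it inactivated at 65°C for two hours. Preamplify from the vector to host retrotransposons using two independent anchor sets, and quantify by vector-specific qPCR:

Relative provirus = preamplified copies ÷ copies in equally diluted, unamplified DNA.

Next, sequence the boundaries between vector and genome. Integrase leaves the terminal CA of the long terminal repeat directly joined to host DNA. Often only about a tenth of junctions, or fewer, meet this standard, so total signal should not be equated with intact provirus.

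If heating eliminates the signal and authentic junctions appear, investigate expression, including the promoter. If either test fails, address plasmid carryover or unintegrated DNA before rebuilding anything.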